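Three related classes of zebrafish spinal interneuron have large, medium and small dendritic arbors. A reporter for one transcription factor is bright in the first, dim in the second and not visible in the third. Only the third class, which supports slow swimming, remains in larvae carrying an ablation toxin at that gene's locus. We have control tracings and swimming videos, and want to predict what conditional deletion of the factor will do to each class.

Begin with how a survivor arises. Let x be the activity of the locus. Toxin output is roughly kx, and a cell dies when this exceeds a threshold T. Survival therefore establishes only that x < T/k, which includes values above zero.

Now let arbor size be A(x), increasing with x as the ranking suggests. Deletion changes size by A(0) − A(x). The killing threshold appears nowhere in that difference, so a survivor can shrink. Even the smallest normal arbor may be larger than A(0).

The deciding measurement is therefore x. Perform fluorescent in situ hybridization on identified third-class cells, subtract background from each cell's mean intensity, and check specificity in knockout tissue.

If transcript is present, predict smaller arbors in all three classes and poorer slow swimming. Compare matched spinal segments, count cells to exclude loss, and score swimming regularity, since impaired larvae may still swim. If sensitive assays find nothing, drop the prediction for that class.

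This threshold model is an inference and suggests only direction. Estimate magnitude from a pilot clutch.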